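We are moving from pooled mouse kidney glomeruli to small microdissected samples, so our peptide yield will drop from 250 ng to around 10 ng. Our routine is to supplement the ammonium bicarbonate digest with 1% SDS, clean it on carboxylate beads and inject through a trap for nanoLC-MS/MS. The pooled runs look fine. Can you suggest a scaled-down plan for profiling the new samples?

Leave out the SDS and use polyethylene glycol (PEG) as your carrier. The amount of SDS this clean-up tolerates shrinks with peptide input. Your pools could withstand 5%, but at 10 ng you should expect 1% to broaden peaks and remove roughly three quarters of your identifications. Dropping to 0.1% SDS avoids that damage but gains little, whereas PEG can lift results above those of uncleaned digest.

Dissolve equal parts PEG 200, 400, 600, 3000, 4000 and 8000 in water to 2% total. Mix 0.75 µL with 14.25 µL digest, then add 6 µL washed beads (50 µg/µL) and 399 µL acetonitrile. Mix, wait five minutes, magnetize for two and discard the liquid. Wash twice with 500 µL acetonitrile and elute twice with 54 µL of 2% acetonitrile. Spin at 20,000 × g for ten minutes, then concentrate and acidify the supernatant, including 0.001% PEG 20,000 in the vial.

This is unproven for kidney. Run triplicates at 0, 0.01 and 0.1% PEG beside unprocessed clean digest, and adopt the lowest fully effective level.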